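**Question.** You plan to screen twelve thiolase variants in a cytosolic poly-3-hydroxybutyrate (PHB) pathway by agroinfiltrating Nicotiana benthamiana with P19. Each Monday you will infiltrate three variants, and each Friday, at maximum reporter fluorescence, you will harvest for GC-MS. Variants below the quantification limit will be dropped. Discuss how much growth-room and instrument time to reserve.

**Model answer.** The bookings rest on a single pass-or-fail date taken from a different process. Such a cutoff rejects slow performers along with incapable ones, since neither has yet produced a signal. The oxidative burst of horse white cells illustrates this: for reasons unknown, it peaks far later than reported in pigs or deer, and their recording window underestimates it.

Here fluorescence supplies the short window, while polymer is the late signal. Friday is day 4, so the screen could eliminate every variant, including the best.

Cytosolic PHB can be undetectable during peak expression on days 3–5, probably because it accumulates slowly. I would reserve two weeks after infiltration per batch, with room for overlapping batches and about ten replicates per variant. Starting on Wednesday puts re-infiltration of the same areas with fresh cultures on Monday, day 5, and harvest on the following week's Tuesday, day 13. GC-MS bookings should follow that harvest, with a reference construct and pathway-free controls in every batch.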